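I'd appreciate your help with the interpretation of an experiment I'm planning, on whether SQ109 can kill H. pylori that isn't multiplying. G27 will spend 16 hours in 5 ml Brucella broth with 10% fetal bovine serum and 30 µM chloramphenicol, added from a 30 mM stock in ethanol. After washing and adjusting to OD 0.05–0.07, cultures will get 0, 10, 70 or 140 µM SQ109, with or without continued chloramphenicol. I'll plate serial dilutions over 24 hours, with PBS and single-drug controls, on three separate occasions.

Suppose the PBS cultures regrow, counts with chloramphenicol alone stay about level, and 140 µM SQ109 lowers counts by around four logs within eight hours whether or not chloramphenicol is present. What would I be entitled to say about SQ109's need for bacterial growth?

Let's first check that we really have cells that aren't multiplying. Chloramphenicol at 30 µM is about 10 µg/ml, enough to inhibit a susceptible strain, and it brings only 0.1% ethanol with it. Washing could let growth restart, but our continued-chloramphenicol arm covers that. Level counts could in principle conceal balanced division and death, although sustained inhibition of translation makes that unlikely, and a small growing minority could not account for losing 99.99% of the population. Regrowth in the PBS controls shows that the pretreated cells can recover.

Next we ask whether SQ109 carried onto the plates could imitate killing. From roughly ten million CFU/ml, a four-log fall leaves about a thousand, so we will be counting the least diluted samples. Even 100 µl of undiluted culture spread on 25 ml of agar gives only about 0.6 µM once dispersed, and a tenfold dilution gives a tenth of that. Brief local exposure is unlikely to produce a four-log loss that develops over hours.

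Could chloramphenicol be sensitising the cells? It could contribute something, since both arms were pretreated. But it kills little alone, and keeping it present makes no apparent difference to SQ109's effect. Nothing here suggests that an interaction is responsible for the killing.

We would be entitled to say that, at 140 µM, SQ109 kills chloramphenicol-arrested G27 and does not need ongoing multiplication or normal protein synthesis to do so. The continued-chloramphenicol arm is the decisive evidence. We should keep the concentration in that statement, because the 10 and 70 µM curves must speak for themselves, and equal eight-hour endpoints need not mean equal early rates. These cells also remain metabolically active, so extending the claim to starved or coccoid forms would take a separate experiment.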